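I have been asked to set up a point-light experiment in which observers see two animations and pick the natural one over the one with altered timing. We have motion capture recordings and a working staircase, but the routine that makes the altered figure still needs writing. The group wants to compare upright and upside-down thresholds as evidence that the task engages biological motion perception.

My instinct is to delay whole limbs, but intact limbs probably still look human, and thresholds would be about equal in both orientations. I need to desynchronize the joints inside each limb.

I'll use three limbs with three joints each. For duration S and strength k, I'll draw three offsets between −kS/2 and +kS/2, then reuse them in every limb, freshly shuffled across its joints. Inversion should roughly double the threshold k. The evidence for this contrast is limited to fighting pairs with short-lived dots, so I'll pilot both schemes.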